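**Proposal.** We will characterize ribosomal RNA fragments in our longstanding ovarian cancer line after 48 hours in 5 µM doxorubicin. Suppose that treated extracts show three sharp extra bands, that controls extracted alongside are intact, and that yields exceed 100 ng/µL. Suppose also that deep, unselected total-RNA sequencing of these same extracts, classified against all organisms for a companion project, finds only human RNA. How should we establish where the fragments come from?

**Review.** Most readers will ask about damage during extraction, but the intact parallel controls argue against it.

A more relevant concern is reliance on an old line, since an unnoticed inhabitant can shape a response that is then assigned to the drug. Mycoplasma can do this, replacing the diffuse fragments typical of chemotherapy with a few neat bands. That is why such bands ordinarily need a contamination test before interpretation.

The bacteria must, however, be present in the cultures that supplied the RNA. Their abundant ribosomal RNA would appear in unselected sequencing, and your premise is that these very extracts contain none. These would be bands from clean cells, which are reasonable to pursue.

Go ahead with northern blots, using probes for both ends of 28S rRNA and adding 18S probes for any band left unassigned. Estimate the cut positions from fragment lengths, then locate them by primer extension.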